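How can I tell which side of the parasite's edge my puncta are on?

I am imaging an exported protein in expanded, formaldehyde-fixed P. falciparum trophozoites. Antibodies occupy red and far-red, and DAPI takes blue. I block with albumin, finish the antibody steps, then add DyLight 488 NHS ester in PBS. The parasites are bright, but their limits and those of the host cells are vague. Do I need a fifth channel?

Best answer: Your green channel can do this if you change the diluent. Plain PBS makes that dye highlight dense protein, whereas 3% bovine serum albumin in PBS brings out the erythrocyte membrane, parasite plasma membrane and nuclear envelope. The albumin has to accompany the dye, so your earlier block does not count.

Give a fresh piece 10 µg/mL dye in that mixture for 2.5 hours at room temperature, protected from light, then wash and re-expand. Evidence is limited, so compare it with a PBS-stained piece, looking at edge definition rather than brightness.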